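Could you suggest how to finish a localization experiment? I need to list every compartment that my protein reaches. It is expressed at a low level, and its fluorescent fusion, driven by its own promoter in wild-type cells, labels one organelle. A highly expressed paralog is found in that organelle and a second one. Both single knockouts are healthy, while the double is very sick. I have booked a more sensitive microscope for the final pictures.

Better sensitivity may not suffice, because a scarce protein can stay invisible in one compartment while its abundant, redundant paralog is present. Use your booking to compare the native-promoter fusion in wild type and the verified paralog knockout, with identical settings and a marker for the second organelle. Also image a strong-promoter fusion in wild type. Signal there in both added conditions supports targeting, although it does not establish the normal amount. Signal from overexpression alone could be mistargeting. Evidence for this effect is limited, so repeat the comparison in independent preparations.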